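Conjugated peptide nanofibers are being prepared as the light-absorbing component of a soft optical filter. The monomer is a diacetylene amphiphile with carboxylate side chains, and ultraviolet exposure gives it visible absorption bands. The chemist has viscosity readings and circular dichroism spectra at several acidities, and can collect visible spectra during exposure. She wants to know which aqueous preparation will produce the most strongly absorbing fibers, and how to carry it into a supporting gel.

Begin with the liquid at pH 7 and select conditions by the polymer absorbance they produce. This follows from where each signal originates.

Circular dichroism reports peptide conformation, while viscosity and gelation reflect interactions among fibers. Polymerization, however, requires neighboring diacetylenes to meet at a suitable spacing and angle. Protonating carboxylates reduces repulsion and promotes gelation without necessarily preserving that geometry. This is the likely, though unproven, reason an acid gel can react less than a fluid suspension of fibers.

Visible absorption comes from the conjugated backbone, which exists only after reaction. At equal concentration and path length, a useful score is therefore

S(t) = ∫ A(λ, t) dλ, evaluated from 400 to 700 nm.

Ordered blue polymer absorbs near 640 nm and the red form near 530 nm, so R = A640/A530 reports order. Neither S nor R gives the absolute fraction reacted.

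Since charge can be too high as well as too low, the search must run both ways. Prepare about 5 mM monomer without added salt at pH 5, 7 and 9, including variants with extra and fewer charged residues where available. Follow S and R from 30 seconds to one hour, then narrow the pH around the best response.

Preserving that condition in the filter means adjusting all components to the chosen pH before mixing. Use 50 mM amphiphile in 10% multiarm PEG initially, and add the cross-linker last, trying a positive one for greater stiffness. Allow setting, then irradiate beneath mineral oil until the slowest sample reaches a constant modulus, perhaps 45 minutes under intense 365 nm light.

To attribute stiffening to the reaction, compare moduli before and after exposure with a nonpolymerizing control, using 0.1% strain and 1 Hz. Repeat in the service medium, because saline can soften the composite considerably.

This reasoning does not fix the optimum at pH 7, a starting value with little breadth of evidence. Measure S again for each new sequence, salt condition or lamp.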